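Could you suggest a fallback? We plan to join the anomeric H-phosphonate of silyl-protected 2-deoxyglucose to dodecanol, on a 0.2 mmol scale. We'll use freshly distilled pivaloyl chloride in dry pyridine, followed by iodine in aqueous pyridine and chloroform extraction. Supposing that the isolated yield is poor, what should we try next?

I would begin with the component that is most abundant and present at every stage. Weak interactions add up when one partner is everywhere. Protein chemists meet this with CHAPS, a mild detergent added for solubility: a protein can melt at a much lower temperature in its presence, probably because detergent binds the greasy surfaces exposed by unfolding.

Your ever-present component is pyridine, a nucleophile, and activation puts a good leaving group on your anomeric carbon. With a silylated azidoarabinose, pyridine can expel that phosphorus group and form substantial N-glycosyl pyridinium salt. I suspect the same of your reactive sugar, though it is untested. You could mistake the loss for incomplete activation and waste material trying more activator.

Look for the pyridinium cation by mass spectrometry before extracting. Then repeat in 2–4.8 mL of dry 2,6-lutidine, whose methyl groups obstruct attack at carbon, with five equivalents of alcohol and 4.5 of pivaloyl chloride. Allow about 22 hours at room temperature, letting ³¹P NMR decide the endpoint. Make up the iodine in 50:1 lutidine/water too, since either stage could be responsible. The arabinose gives about 40%, and yours may differ, but if displacement is the trouble, the adduct should disappear and diester recovery should improve.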